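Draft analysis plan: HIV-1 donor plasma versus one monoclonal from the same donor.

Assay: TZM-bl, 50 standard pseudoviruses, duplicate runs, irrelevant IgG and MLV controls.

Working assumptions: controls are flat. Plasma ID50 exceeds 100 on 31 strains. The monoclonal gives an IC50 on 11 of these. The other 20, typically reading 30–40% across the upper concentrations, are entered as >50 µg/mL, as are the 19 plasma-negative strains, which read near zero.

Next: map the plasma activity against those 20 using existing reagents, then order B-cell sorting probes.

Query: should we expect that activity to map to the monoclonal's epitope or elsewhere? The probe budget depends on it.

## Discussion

The conventional reading is that the monoclonal explains 11 of the 31 strains, so the other 20 must reflect a second specificity. But entering them as >50 µg/mL hides a difference. Those 20 show 30–40% inhibition, whereas the 19 plasma-negative strains show almost none. If the antibody simply failed to recognise both groups, they should look alike.

Could the partial inhibition be noise or toxicity? Values that low deserve suspicion individually, but the irrelevant IgG and MLV controls are flat, and a nonspecific effect should not select precisely the strains that the plasma neutralises. Weak affinity is possible, although that should give curves still climbing at the top dose. A level response across the upper concentrations looks more like a plateau, in which the antibody recognises the strain but neutralises only part of the virus population. Variation in Env glycosylation or conformation can produce that behaviour.

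The monoclonal's recognition therefore seems to match the plasma's breadth across essentially the whole panel. An unrelated antibody response would have little reason to reproduce that pattern. Generally easier strains could produce some overlap, but such a clean split is more simply explained by relatives of this monoclonal, or other antibodies to the same site, that tolerate the heterogeneity better and carry the plasma past 50%.

I would expect the activity against most of those 20 to map to the monoclonal's epitope or an overlapping one. That is likely rather than certain. Record maximum inhibition alongside IC50 so the two groups stay distinct, and let your planned mapping confirm the site before ordering. Budget provisionally for probes to that epitope, with a matched knockout, rather than for a search for a second specificity.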